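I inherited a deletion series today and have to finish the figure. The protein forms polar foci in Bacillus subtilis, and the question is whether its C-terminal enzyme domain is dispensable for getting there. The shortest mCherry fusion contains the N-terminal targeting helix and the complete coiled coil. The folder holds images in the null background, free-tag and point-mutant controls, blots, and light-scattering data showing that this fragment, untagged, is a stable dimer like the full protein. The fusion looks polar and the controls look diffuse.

I should ask whether the tag could be replacing anything that was cut away. That becomes a worry when a truncation loses its dimerization domain, because mCherry seems to associate weakly and may restore pairing while all the usual controls look clean. In that case I would want a strictly monomeric GFP beside its dimerizing variants.

This fragment keeps its coiled coil, though, and it dimerizes without any tag. There is no lost pairing for mCherry to restore, and I am making no claim about the helix alone. The existing constructs can answer the question.

I will check the blots for intact fusions at similar levels, then score about 100 cells from each of three cultures with the filenames hidden. The plot will show cells with polar foci as a fraction of all fluorescent cells for the full protein, the fragment and both controls.

If the counts match my first impression, the legend will say that the helix and coiled coil together are sufficient for polar localization, and that the enzyme domain is dispensable for it.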